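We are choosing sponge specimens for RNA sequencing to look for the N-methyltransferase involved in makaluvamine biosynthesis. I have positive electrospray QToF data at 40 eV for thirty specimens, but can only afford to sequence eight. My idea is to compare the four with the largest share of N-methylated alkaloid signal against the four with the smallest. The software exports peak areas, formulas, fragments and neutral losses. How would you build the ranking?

Get the methyl assignments right first. Methyl-free makaluvamines can eject •CH₃ and CH₄, apparently through skeletal rearrangement, so scoring those losses could put poor methylators in your high group.

Count a feature as putatively N-methylated only if it matches an N-methyl reference spectrum, or its precursor and core fragments both gain CH₂ (core m/z 188.0818 becomes 202.0975) without another substituent explaining it. Divide those features' summed area by total makaluvamine area, and avoid specimens whose rank depends on unassigned peaks. These criteria remain unvalidated, so test them on methylated and methyl-free standards before sequencing.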